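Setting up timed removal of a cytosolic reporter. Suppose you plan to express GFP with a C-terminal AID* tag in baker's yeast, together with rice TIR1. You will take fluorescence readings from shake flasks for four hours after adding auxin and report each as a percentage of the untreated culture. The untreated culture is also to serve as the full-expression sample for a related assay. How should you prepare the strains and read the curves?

The untreated culture will not give you full expression. Plain TIR1 lowers this kind of reporter by about 30% with no auxin present, and calling that culture 100% hides the loss. Fusing Skp1 to TIR1 preserves the starting level but slows depletion, even though the fusion was designed for efficiency. In the cytosol, allow about three hours for near-complete removal with the fusion and two with plain TIR1. The reason for the difference is unknown.

1. Prepare four strains: GFP without the degron, tagged GFP without a receptor, tagged GFP with plain TIR1, and tagged GFP with Skp1-TIR1. A workable design caps the outer end of AID* with Cup1 and drives the receptor from the ACS2 promoter.

2. Grow them on glucose, and record fluorescence per cell and growth before treatment.

3. Compare the two strains that lack a receptor. Their difference is the effect of the tag. If the tagged one is already abnormal, try another tag or terminus before going on. Moving the tag can change the timing: GFP with N-terminal Cup1-AID* loses only about 5% to plain TIR1 but needs up to six hours to clear, and the receptor ranking is not established for such tags.

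4. Divide each receptor strain's untreated signal by that of the tagged receptor-free strain, after subtracting background. One minus this ratio is the leak.

5. In early log phase, add the auxin NAA at 1 mM to every strain, controls included. Follow the signal over the four hours, and plot it against the receptor-free level so that starting differences stay visible.

6. Keep plain TIR1 if your assay can tolerate the measured leak. Since you need a full-expression sample, expect to need the fusion, and adopt it once your readings show an intact baseline and clearance within your window.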